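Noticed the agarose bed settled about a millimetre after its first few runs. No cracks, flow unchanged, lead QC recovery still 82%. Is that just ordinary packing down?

Yes, that sounds like ordinary packing down. Agarose is soft, and a fresh bed usually settles a little over its first few runs as the beads rearrange. With no cracks, unchanged flow and lead recovery holding at 82%, there is no reason to repack it.

Mark the new bed height on the tube and carry on. If there is a top frit and a gap has opened beneath it, ease the frit down until it just touches the resin, without compressing the bed or trapping air. Compare heights in the same buffer each time, since changes in salt or pH can shift the volume slightly.

Keep liquid above the bed, and store the cartridge capped and upright at 4 °C without letting it freeze. Let it and the buffers reach room temperature before a run, because cold liquid releases bubbles into the bed as it warms.

I'd only look again if the bed keeps shrinking, the flow slows noticeably, or QC recovery drifts outside your usual range. In that case, check the bottom frit for clogging or escaping beads, then gently resuspend the resin and let it settle afresh.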